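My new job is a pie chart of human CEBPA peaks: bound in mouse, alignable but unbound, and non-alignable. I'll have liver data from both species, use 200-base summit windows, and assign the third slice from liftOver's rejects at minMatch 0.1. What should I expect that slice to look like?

Two slices rest on finding something, but the third rests on a single tool finding nothing. A category filled that way absorbs everything the tool overlooks, and any search that prunes its candidates overlooks some.

So real mouse orthologues omitted from the chains will land in my third slice and swell it. I'd be attributing differences to missing sequence where the sequence exists and may even be bound.

Permissive liftOver isn't enough, then. I need an independently built multispecies alignment too, which can recover different peaks even at the same overall success rate. I'll match assemblies, run every window against mammalian EPO, and accept one base aligned to a mouse base. Anything placed by either source goes into the first or second slice, according to whether it overlaps a mouse peak. After spot-checking gene order around the rescues, I'll draw the third slice from the peaks that both sources fail to place.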